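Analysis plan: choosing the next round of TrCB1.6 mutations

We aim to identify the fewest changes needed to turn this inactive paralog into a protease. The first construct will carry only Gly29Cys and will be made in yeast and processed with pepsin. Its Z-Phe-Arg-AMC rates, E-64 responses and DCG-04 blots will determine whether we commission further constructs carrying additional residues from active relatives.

The decision will rest on comparison with identically processed parental TrCB1.6 and a pepsin-only mock. The single mutant is active but unstable, shows no probe labeling, and keeps roughly one third of its rate at 100 µM E-64. Conventional criteria would thus send us searching for unnecessary mutations. We will sample within the first five minutes of activation and describe inhibition separately, against time-matched vehicle. If the mutant cleaves while both controls remain at background, we will conclude that one change suffices and order no further constructs.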